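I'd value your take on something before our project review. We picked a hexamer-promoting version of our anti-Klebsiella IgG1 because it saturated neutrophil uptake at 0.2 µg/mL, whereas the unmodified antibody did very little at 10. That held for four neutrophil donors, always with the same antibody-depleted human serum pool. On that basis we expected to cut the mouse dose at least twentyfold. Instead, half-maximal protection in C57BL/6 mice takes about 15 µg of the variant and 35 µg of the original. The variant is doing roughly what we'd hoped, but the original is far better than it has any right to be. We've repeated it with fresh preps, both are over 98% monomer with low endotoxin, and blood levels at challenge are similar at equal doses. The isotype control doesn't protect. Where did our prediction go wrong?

Most likely in predicting mouse doses from human complement. An unmodified IgG1 can look nearly inactive in human serum yet drive uptake in mouse serum, shrinking the variant's lead. That's uncertain for Klebsiella, so retitrate both with your human neutrophils in 2.5% C57BL/6 serum alongside the human pool, each with heat-inactivated controls. If the original catches up in active mouse serum, use those curves to choose mouse candidates.

Check the pool too. Antibody depletion often removes C1q, which would penalize ordinary IgG1 more than a variant that hexamerizes readily. Four neutrophil donors sharing one pool wouldn't reveal that. Measure C1q and CH50, then retitrate with C1q restored to about 70 µg/mL in neat serum. Serum adsorbed on ice with your strain is a useful alternative.

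If the gap persists, mouse liver and spleen macrophages may be clearing bacteria through Fcγ receptors, which human IgG1 engages well. An Fcγ-silent version that retains C1q binding would test that.

For the review, report a roughly twofold advantage in mice, with confidence intervals. It could still be larger in humans.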